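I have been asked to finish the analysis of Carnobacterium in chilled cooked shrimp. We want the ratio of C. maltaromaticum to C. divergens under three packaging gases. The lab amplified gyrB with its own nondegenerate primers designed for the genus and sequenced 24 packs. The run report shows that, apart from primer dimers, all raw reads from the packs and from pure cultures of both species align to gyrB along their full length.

Do I need to count parE as well? That matters with broad degenerate primers such as F64/R353, where the paralogue can account for most Carnobacterium reads and discarding it removes much of the signal.

Here the primers are different, and even the unfiltered reads from both pure cultures are gyrB. Evidently parE is not amplifying, so pooling would add nothing. I will assign the gyrB reads to species in the usual way, divide the C. maltaromaticum count by the C. divergens count for each pack, and compare the ratios between gases.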